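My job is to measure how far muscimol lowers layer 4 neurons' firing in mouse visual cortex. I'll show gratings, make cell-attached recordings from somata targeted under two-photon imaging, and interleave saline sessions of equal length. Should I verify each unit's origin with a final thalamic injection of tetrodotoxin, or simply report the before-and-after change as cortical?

Rundown would be most people's concern, but the saline sessions will measure that. More interesting is my crediting a drug's entire effect to one population. That overstates its contribution whenever another population both feeds the signal and responds to the drug.

On extracellular probes, thalamic axons can be that population. Muscimol can take away about 80% of their firing, for uncertain reasons, so they pass for suppressed local cells. Reports vary, and with a probe I'd check for residual firing and a slow, widespread second peak, then silence the thalamus.

But a pipette sealed onto a visible soma records that cell's spikes, so their origin is already known. Any reduction in its thalamic drive is part of the total effect I was asked for. I'll take the second route, divide each cell's rate after muscimol by its baseline, and compare those ratios with saline.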